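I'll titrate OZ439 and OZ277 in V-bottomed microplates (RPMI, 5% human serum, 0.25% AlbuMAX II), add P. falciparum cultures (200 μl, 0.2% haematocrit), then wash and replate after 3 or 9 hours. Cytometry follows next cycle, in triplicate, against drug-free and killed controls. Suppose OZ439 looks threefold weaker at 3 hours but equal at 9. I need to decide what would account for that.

Let's follow an OZ439 molecule into the well. It is lipophilic, so within minutes it partitions among albumin, lipoproteins, membranes and plastic. Could that cost us threefold? We would need to lose about two-thirds of it relative to OZ277, but serum and AlbuMAX provide a large soluble reservoir, and we have only 0.4 μl of cells. Binding also persists at nine hours, so it can shift absolute potency but poorly explains a gap that closes.

Inside the parasite, our molecule waits for haem or ferrous iron to cleave its peroxide. OZ439 is more stable towards iron than OZ277, so damage plausibly builds more slowly. By nine hours, both have had time to deliver a lethal amount.

Then we wash. Any retained molecule keeps working, but replating leaves the coated walls behind. Carryover in cells would also flatter OZ439 most after the short pulse, the opposite of our pattern.

We should therefore read this as a real difference in exposure-time dependence, most likely slower activation and damage accumulation with OZ439 at the parasite stage tested. We can report it in nominal concentrations for this medium, although survival alone cannot separate slower activation from slower uptake.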